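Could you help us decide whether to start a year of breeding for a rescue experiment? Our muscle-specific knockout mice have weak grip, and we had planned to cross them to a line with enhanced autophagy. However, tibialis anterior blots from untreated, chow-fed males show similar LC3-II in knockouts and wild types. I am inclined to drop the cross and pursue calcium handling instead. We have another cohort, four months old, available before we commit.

Dropping the cross now would mistake equal LC3-II levels for equal turnover. Muscle that makes and clears autophagosomes slowly can look just like muscle that does both quickly. Base your decision on how much LC3-II accumulates when colchicine restricts clearance.

1. Start with fed wild types. Inject 0.4 mg/kg colchicine or vehicle intraperitoneally at 0 and 24 hours, and collect tibialis anterior at 48 hours for blotting. This pilot matters most. LC3-II usually rises without fasting, but some laboratories see no rise, for unknown reasons, and a real defect could then stay hidden.
2. Set group sizes from the pilot's variance. Five mice per group will detect only large effects.
3. If accumulation is clear, run both genotypes with vehicle and colchicine on that schedule, keeping chow available.
4. If it is not, or if you want induced flux, add matching groups fasted during treatment, with free access to water. Do not increase the dose, since 0.6 mg/kg can kill.
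5. Get explicit approval before any fast, because 48 hours can cost about 20% of body weight and reach humane endpoints. Monitor a pilot closely to find the shortest fast that gives accumulation. Your weak knockouts may not tolerate it.
6. Blot the genotypes together at around 100 µg per lane, and normalize LC3-II to a loading control.
7. For each genotype and diet, subtract the vehicle mean from the colchicine mean. Test the genotype-by-colchicine interaction within each diet.
8. Corroborate a difference with vesicle counts by electron microscopy, and check LC3 mRNA for altered transcription. Avoid relying on p62 alone, which fasting can raise.

Reduced knockout flux would support the cross, although a deficit under fasting establishes only an induced defect. If fed wild types accumulate nothing, basal flux remains unresolved. In that case, try cultured myotubes with 200 nM bafilomycin A1 for 3.5 hours before abandoning your hypothesis.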